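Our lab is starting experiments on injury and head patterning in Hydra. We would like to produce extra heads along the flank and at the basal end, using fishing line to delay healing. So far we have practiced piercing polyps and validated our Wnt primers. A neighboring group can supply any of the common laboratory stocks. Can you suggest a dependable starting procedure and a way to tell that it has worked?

Ask for Basel, with 105 as your second choice. AEP is attractive for its transgenic lines, but expect essentially no ectopic heads from it after transverse wounding. Support for this difference is limited, so confirm the response of whatever stock arrives before scaling up.

Cut off head and foot just before inserting the line. For flank heads, leave it across the midcolumn for 12 hours. For basal heads, run it along the body axis for 12 hours, then amputate the oral half. Delayed healing alone yields few or none there, apparently because the regenerating oral end soon inhibits the opposite wound.

Judge success by ectopic tentacles per polyp four days after injury. Your primers cannot settle the matter, because Wnt genes rise in all three strains, whether or not heads follow.

In each run, include headless, footless Basel pierced crosswise as the positive control and pierced intact polyps as the negative. Add an immediate-withdrawal group to measure the contribution of keeping the wound open.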